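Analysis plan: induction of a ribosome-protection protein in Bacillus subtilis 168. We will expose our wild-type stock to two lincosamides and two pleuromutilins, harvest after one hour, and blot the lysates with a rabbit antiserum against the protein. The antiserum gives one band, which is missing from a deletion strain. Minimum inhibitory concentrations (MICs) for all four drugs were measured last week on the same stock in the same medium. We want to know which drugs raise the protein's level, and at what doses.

A hasty result from one high dose could label a drug a non-inducer simply because it had shut down translation. We will therefore use a dose series, calculated directly from the existing MICs.

Those MICs would be an unsafe guide if detection required a tag on the protein. A tag can weaken protection against one drug while sparing a close analogue, so parent, tagged and knockout strains would then need comparing on every drug. Here the antiserum detects the native protein, and the cells being blotted are the stock whose MICs we measured. No additional strain comparison is needed.

1. For each drug, prepare twofold dilutions from half its MIC to below 1% of it, plus a solvent control.
2. Treat three independent cultures at matched density and record their growth.
3. Blot within the linear detection range and normalise to total protein.
4. Divide each normalised signal by that of its solvent control.

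We will report fold induction beside growth at every dose, identifying the inducing range separately for each drug.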